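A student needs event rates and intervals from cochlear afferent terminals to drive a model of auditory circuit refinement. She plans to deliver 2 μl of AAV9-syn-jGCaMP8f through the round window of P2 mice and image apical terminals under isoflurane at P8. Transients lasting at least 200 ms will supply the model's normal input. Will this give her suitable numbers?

**1. How would her labelling affect the model's input?**

She should expect about one detected event for every ten with transgenic GCaMP6, although that ratio is approximate and spans different lines. Her model would receive much sparser input, with longer intervals. The virus can reveal an almost complete loss of activity against identically injected controls, but she needs the baseline itself.

**2. What causes the shortfall, and how could she investigate?**

The cause is unsettled, with weak expression hiding small events the chief suspect. She could plot each terminal's rate against its resting brightness and noise, then image a few age-matched viral and transgenic pups with identical settings. A gap restricted to dim terminals argues for stronger labelling, whereas one persisting in bright terminals calls for injection and strain controls. She should also reanalyse without the 200 ms minimum, which might reject fast signals, accepting only added events well above noise.

**3. Which animals should supply her statistics?**

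She should cross floxed GCaMP6f with NeuroD1-Cre and record from those pups. Because even they reveal an unknown share of real events, she should enter their rates into the model as detected rates.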